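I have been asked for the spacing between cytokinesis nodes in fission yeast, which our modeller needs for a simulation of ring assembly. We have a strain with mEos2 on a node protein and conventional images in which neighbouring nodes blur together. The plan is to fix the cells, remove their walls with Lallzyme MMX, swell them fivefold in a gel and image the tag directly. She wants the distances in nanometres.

Every distance will be divided by the expansion factor, so cells that swell less than the gel would give her falsely crowded nodes.

To keep mEos2 fluorescent, I need mild proteinase K treatment: 3 U/ml, as measured on casein, for 30 minutes at 37°C. My instinct is also to block Lallzyme's contaminating protease with PMSF. But that protease appears to do some of the homogenization that such a mild treatment leaves undone. Blocking it risks cells that expand partly, crookedly or not at all.

I will therefore leave it active and save signal elsewhere. The cells will meet no detergent before wall digestion, since permeabilizing costs fluorescence and may expose the tag to the enzyme. The gel will contain 0.05% fresh glutathione to scavenge polymerization radicals. Even then, I should budget for losing about half the signal.

The evidence about inhibitors is only qualitative, so I will verify the scale in our own cells. Cell width and nuclear diameter must both grow about fivefold before any spacing goes into the simulation.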